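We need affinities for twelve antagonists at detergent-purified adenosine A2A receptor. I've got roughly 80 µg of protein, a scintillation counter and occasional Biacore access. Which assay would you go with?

I'd use radioligand competition with [³H]ZM241385, read by scintillation proximity if the receptor is His-tagged. Your 80 µg is over a nanomole, and each point needs only nanograms, so there is plenty for repeats.

Start with about 100 µg of copper His-tag YSi beads and 1 to 10 ng of receptor in 200 µL, keeping your usual detergent and any CHS throughout. Choose a receptor amount that binds under 10% of the tracer, check that the signal reaches a stable plateau at 4 °C, and measure Kd over roughly 0.2 to 50 nM. Define nonspecific binding with 10 µM XAC, and include beads without receptor.

Then run ten-point competition curves in duplicate, with tracer near Kd and DMSO constant at 1% or less. Include unlabeled ZM241385 as a reference, repeat three times and convert IC50 to Ki with Cheng-Prusoff. If you lack a suitable tag or bead background is high, use cold G-50 spin columns and ordinary scintillation counting.

Biacore is the better choice if you need kinetics and have a thermostabilized construct. Small antagonists give weak responses, and wild-type A2A can lose activity during a run, so I'd save your slot for the best two or three compounds. Set aside 30 µg for that, and freeze the rest in single-use aliquots.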